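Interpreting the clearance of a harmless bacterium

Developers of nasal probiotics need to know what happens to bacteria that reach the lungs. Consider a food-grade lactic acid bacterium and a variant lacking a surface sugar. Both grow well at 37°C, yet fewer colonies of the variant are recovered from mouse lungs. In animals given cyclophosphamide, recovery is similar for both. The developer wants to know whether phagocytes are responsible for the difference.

A quick verdict of immune clearance could mistake heat sensitivity for susceptibility to phagocytes. A mouse rests at about 36.5°C and approaches 38°C during its active night, and a strain that thrives at 37°C can fail one degree higher. Cyclophosphamide can also cool the animal by about a degree. The variant may then recover while the parent, which was never much hindered, gains little.

Begin by covering the host's range. Grow parent, variant and complemented strains at 36, 37, 38 and 39°C and at their routine culture temperature. Use both growth curves and dilution spots, since severity can differ between liquid and agar. Check medium-filled central and edge wells with a calibrated probe, aiming for ±0.2°C.

At each temperature, divide the variant's growth rate by the parent's, using at least three independent runs. Locate any fall with half-degree steps and confirm that restoring the gene corrects it.

Next, record core temperatures in drug and vehicle groups before and throughout the experiment. Include the dark phase, because daytime readings miss the peak. Suspect confounding when relative growth is poorer at vehicle temperatures. If relative growth and viability hold steady over the whole range, cooling is an unlikely explanation.

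For each group, subtract the variant's mean log10 burden from the parent's. Cooling and immunosuppression can both narrow this gap, so an interaction test cannot choose between them. Instead, deplete the suspected cells, confirming effective depletion and unchanged temperature, or warm drug-treated mice to match controls. Rescue lost on warming favours temperature. Rescue at equal temperatures favours immunity or another drug action, which in gut work includes changes to mucosa and microbiota.

The thermal explanation rests on limited fungal evidence that does not exclude immunity. Both the growth threshold and the cooling must be established for each new system.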